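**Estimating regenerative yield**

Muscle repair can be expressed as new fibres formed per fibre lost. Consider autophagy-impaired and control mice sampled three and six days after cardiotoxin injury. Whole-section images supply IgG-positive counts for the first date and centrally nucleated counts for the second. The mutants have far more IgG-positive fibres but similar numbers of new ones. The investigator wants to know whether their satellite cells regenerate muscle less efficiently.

Check the denominator first, because fibres that admit IgG and survive need no replacement. Including them can create a false regeneration defect. Classify positive fibres with normal size and shape, peripheral nuclei and no neighbouring infiltrate as leaky. Then divide each group's mean day 6 regenerating count by its mean day 3 necrotic count, including only positive fibres surrounded or invaded by cells. This index is rough, since clearance also affects it. Evidence for survival is limited, so verify that the leaky territory later contains full-sized, peripherally nucleated fibres lacking embryonic myosin.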